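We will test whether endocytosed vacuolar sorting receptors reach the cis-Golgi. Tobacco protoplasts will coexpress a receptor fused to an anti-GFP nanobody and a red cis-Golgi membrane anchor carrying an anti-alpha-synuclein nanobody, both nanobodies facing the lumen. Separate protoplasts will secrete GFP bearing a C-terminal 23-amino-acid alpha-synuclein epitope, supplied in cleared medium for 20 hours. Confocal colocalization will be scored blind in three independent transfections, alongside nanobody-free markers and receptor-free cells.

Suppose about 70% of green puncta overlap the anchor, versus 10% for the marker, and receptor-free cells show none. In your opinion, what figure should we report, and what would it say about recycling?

To become a green spot on the anchor, your GFP must be endocytosed, bind a receptor, travel with it and be captured through its peptide. The tag could conceivably hinder the first binding step, but a short C-terminal extension is unlikely to mask the nanobody's site on the folded barrel. Poor binding would also reduce labelling, whereas you see receptor-dependent puncta and strong trapping.

GFP might instead reach the anchor alone, or meet anchor that strays into endosomes. Either route should give signal in receptor-free cells, and you see none. Provided the red puncta retain their normal Golgi appearance, these are unlikely explanations for a rise from 10% to 70%.

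The remaining issue is what the number counts. Trapped receptors accumulate for 20 hours, while unlabelled receptors and GFP degraded in the vacuole are never scored, and bright and faint puncta count equally. That prevents conversion into a percentage of receptor molecules, but it does not undermine the evidence that they arrived.

I would report about 70% of green puncta overlapping the trapping anchor, alongside 10% for the nanobody-free marker and no signal without receptor. The difference is 60 percentage points, with variation taken across transfections. This supports the conclusion that endocytosed receptors return to the cis-Golgi, and the low marker overlap suggests that they normally spend little of their time there. It does not mean that 70% reside there or return on each cycle.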